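Dear colleague,

A fly geneticist would naturally assume that a gene is essential if both RNA interference and CRISPR in body tissues leave flies immobile. Yet flies inheriting a complete deletion can be healthy. Possibly the tools cause separate artefacts that look alike, since so many insults sicken flies. Agreement is weak evidence when every test can mislead in the same way.

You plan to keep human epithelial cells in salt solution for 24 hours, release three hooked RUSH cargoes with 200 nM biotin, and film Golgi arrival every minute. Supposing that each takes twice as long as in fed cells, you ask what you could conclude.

Late arrival, like a sick fly, has several possible causes. Your tests are even more closely tied, because all need biotin to get in and free them. Should starvation impede that, you would report a general export defect that doesn't exist, so these cargoes alone cannot establish one.

The geneticist must remove the gene another way, whereas you must vary the release. Add a self-aggregating FKBP cargo, dispersed with 50 µM SLF, and follow native SNAP-tagged ERGIC-53, which requires no release. Both can look normal at 24 hours while RUSH lags, although nobody knows why. Compare fed, 2-hour and 24-hour cells, and if only RUSH slows, call the effect specific to those cargoes or that assay.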